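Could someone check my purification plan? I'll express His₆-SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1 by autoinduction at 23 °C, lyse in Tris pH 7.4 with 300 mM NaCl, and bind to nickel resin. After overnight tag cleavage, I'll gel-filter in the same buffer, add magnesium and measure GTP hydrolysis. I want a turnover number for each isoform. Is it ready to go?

Every step uses one all-purpose buffer, chosen because it works for many other proteins. Success elsewhere doesn't establish that a particular protein will stay soluble or active in it. If the mismatch starts at lysis, material leaves with the debris, and a better assay buffer later won't recover it.

With your two proteins, expect losses to aggregation that could pass for poor expression. Whatever survives will be assayed in sodium, which inhibits them, so you would probably underestimate turnover too.

These moss FtsZs aggregate at neutral pH, and raising the salt precipitates them. Why they differ from the E. coli and Arabidopsis proteins isn't known. Keep your expression conditions, but lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, adjusted with KOH. Add 0.5 mM GDP during cleavage. For gel filtration, try aliquots of each isoform at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl, spin them, and choose whichever leaves more dissolved.

Measure hydrolysis at 25 °C where GTP-dependent assembly works: sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Even there, expect only about 0.2–0.4 GTP per minute.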